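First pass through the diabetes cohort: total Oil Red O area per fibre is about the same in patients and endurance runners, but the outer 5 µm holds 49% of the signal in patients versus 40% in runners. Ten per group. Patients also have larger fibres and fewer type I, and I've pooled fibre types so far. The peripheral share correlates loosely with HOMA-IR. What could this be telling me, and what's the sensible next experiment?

Your patients may store more of their lipid beneath the sarcolemma, whereas runners keep it between the myofibrils, near the mitochondria that burn it. That fits the athlete's paradox, in which similar lipid content accompanies very different insulin sensitivity. Fibre size is unlikely to explain it, since a 5 µm rim occupies less of a larger fibre, but fibre type could. So might the stain: Oil Red O can miss interior droplets and exaggerate the rim's share, perhaps unequally if the groups differ in droplet size.

I'd next stain the same biopsies for type I myosin, laminin and lipid with BODIPY 493/503, which picks up more droplets, then work in this order:

1. Check that the gap survives the change of dye, then compare within fibre type, using blinded confocal imaging of at least 20 fibres per type per person, with the person as your replicate. If the gap vanishes only within types, it reflects fibre composition.
2. Measure lipid area fraction separately in rim and core, trying a 2 µm rim too. Equal totals in larger fibres imply lower overall density, so patients could have a depleted core.
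3. Measure droplet size and number. Large peripheral droplets in type II fibres would be typical of type 2 diabetes.
4. Plot HOMA-IR within each group, since two separated groups can create a correlation by themselves.

If the difference holds, add sedentary controls matched for age and BMI to separate diabetes from inactivity. Electron microscopy on a suitably fixed subset would confirm the location, and it is also your fallback if small core droplets prove hard to resolve.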